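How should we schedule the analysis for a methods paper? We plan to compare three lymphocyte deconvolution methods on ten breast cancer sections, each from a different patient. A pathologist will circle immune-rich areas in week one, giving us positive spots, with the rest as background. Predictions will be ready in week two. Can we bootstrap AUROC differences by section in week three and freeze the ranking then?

Best answer: Many would worry about treating neighbouring spots as independent replicates, but you are resampling whole sections from separate patients.

What affects your calendar is that one class is chosen deliberately and the other is whatever is left. Anything the observer overlooks lands in the leftovers, where detecting it is scored as an error. Resampling cannot reveal this bias, since every resample inherits the same labels.

In your design, an uncircled infiltrate becomes background. A method that ranks it highly loses AUROC, so week three could deliver a convincing interval in favour of the less sensitive method.

Pathologists' outlines can leave out whole dense infiltrates, even on slides where nothing is circled, so book a second pathologist between prediction and ranking. At the end of week two, pool from all three methods the unmarked spots above each slide's upper quartile plus 1.5 interquartile ranges. Add an equal number of random other spots, plus circled positives. Use week three for grading shuffled, spot-sized crops as low, middle or high, with groups and predictions hidden and the positive grade agreed in advance. About a hundred crops can expose a large omission, though ten sections may need more.

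Test candidates against random spots with a one-sided rank-sum test. Higher grades that resemble the circled spots point to omissions. Move the bootstrap to week four, and run it on original labels, individually corrected labels, and labels with disputed spots dropped. Freeze the ranking only if all three agree.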